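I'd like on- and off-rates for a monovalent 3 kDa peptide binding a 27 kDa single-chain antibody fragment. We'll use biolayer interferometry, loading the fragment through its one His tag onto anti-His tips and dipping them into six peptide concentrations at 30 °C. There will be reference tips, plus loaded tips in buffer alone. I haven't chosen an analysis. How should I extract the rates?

Start with the fact that your sensing layer is held reversibly and then moved into a different liquid. Whatever you add to probe a film may also loosen it, leaving you measuring a changed surface. Ionic liquids deposited on thin carbon do this: at larger doses they displace the coating whose wetting was being tested.

Your coating is the fragment, and your dose is the peptide. In surface plasmon resonance, antigen binding appears to release singly His-tagged Fabs from anti-His chips. For your fragment and instrument that is only a suspicion, but buffer-only tips wouldn't correct it. Losing the larger partner would pull the signal down, probably making dissociation seem too fast.

Check the subtracted traces for association that droops, or dissociation that crosses below baseline, worsening with concentration. Make sure that binding to the reference tips isn't the explanation. If neither sign appears, use a global 1:1 fit.

Otherwise, fit each association trace to a single exponential, ending before the droop, and get ka from the slope of observed rate against concentration. Fit dissociation separately, with an offset free to fall below zero. The resulting kd should be independent of concentration. If it isn't, repeat with biotinylated fragment on streptavidin tips.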